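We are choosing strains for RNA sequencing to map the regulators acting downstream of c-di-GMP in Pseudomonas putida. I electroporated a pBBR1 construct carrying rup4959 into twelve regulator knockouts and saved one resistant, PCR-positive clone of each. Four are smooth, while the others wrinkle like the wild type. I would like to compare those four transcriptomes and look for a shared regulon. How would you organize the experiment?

First establish that those four clones have a working cyclase. Electroporation reportedly can rearrange this kind of construct, and neither resistance nor colony PCR excludes that. Clones with inactive cyclase would all lack the high c-di-GMP response, which could look just like a shared regulon. The report comes from a single laboratory and gives no frequency, so examine your own material.

1. Extract the plasmid from each smooth clone and compare its full sequence with the original.
2. Passage the clones without selection, identify sensitive colonies, and verify by extraction that the plasmid is gone.
3. Reintroduce the original construct through triparental mating with an E. coli donor and a pRK600 helper, since conjugation was reported to leave it intact. Build wild-type and empty-vector controls the same way.
4. Examine 50 or more exconjugants per background after 48 hours at 30°C, recording and retaining every morphology.
5. Drop candidates that now wrinkle uniformly, and complement those that remain smooth.

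Then sequence RNA from the confirmed mutants and controls, using at least three independent, plasmid-verified exconjugants for each.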